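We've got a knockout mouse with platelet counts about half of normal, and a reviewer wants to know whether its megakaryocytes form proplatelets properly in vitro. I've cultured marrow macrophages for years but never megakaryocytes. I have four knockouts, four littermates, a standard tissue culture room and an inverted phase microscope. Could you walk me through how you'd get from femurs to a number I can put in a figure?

I'd use marrow explants, which take one day and need no cytokines. Practise on a spare wild type first.

1. Run one knockout and littermate pair daily, blinded.
2. Gently flush intact femoral marrow cores with Tyrode's buffer.
3. Cut ten 0.5 mm slices per mouse.
4. Place in a sealed coverslip chamber in HEPES-buffered Tyrode's with 5% mouse serum, and keep at 37°C, since cooling stalls extension.
5. Photograph the edges at 20x after one, three and six hours.
6. Score the percentage of emerged megakaryocytes (the very large cells) with thin, beaded extensions, aiming for 100 per mouse.
7. Plot one six-hour value per mouse and use a paired t-test. Show images too, as branching can change independently.

If the reviewer wants cultured cells, grow lineage-depleted marrow with 10% serum, TPO (50 ng/ml) and hirudin (100 U/ml), scoring on days four and five. If few wild-type cells extend, try albumin gradient enrichment on day four, then 24 hours without serum, which apparently encourages extension through G1 arrest. Results vary between labs, so check against wells with serum for both genotypes.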